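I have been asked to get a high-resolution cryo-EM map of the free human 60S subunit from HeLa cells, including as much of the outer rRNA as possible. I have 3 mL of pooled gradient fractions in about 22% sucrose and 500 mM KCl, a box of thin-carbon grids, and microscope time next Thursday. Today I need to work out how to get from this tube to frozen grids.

Most people would first wash the sucrose away, since it lowers contrast. But free subunits can aggregate and lose peripheral order without it, even on continuous carbon. It may protect them on the concentrator membrane or at the air–water interface, so I will keep about 12% during concentration and 1.2% on the grid.

1. I will dilute the pool once, sixfold, aiming for 12% sucrose and 100 mM KCl. Each diluent concentration is (6 × target − pool)/5, so I need 15 mL of 10% sucrose and 20 mM KCl, with 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. I will concentrate by ultrafiltration to about 2 µM and snap-freeze spare aliquots. There will be no gel filtration or sucrose-free washes.
3. Just before plunging, I will dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. That gives 200 nM subunits in 1.2% sucrose. If I change the dilution, I must adjust the sucrose separately.
4. I will apply 4 µL to glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.

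The evidence for these amounts is thin, so I should screen either side of 1.2% for clumping and contrast. Tomograms would let me compare ice thickness, particle depth and crowding at hole edges.

Even a 2 Å core will not tell me that the outside survived. I will check whether weak stalks and expansion segments share a face that could touch an interface. Before calling anything flexible, I will repeat the preparation with more sucrose and compare maps from equal particle numbers, both filtered to about 6 Å. Density that returns points to handling damage, though I expect the L1 stalk and expansion segments to stay somewhat blurred from real motion.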